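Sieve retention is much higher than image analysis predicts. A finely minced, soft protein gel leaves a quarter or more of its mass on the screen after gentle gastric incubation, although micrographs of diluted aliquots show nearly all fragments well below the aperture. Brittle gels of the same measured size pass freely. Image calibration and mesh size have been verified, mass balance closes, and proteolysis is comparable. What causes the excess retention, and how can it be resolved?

The most likely cause is that the soft fragments stick together into aggregates larger than the aperture. Gentle incubation lets them stay in contact, while diluting and pipetting for microscopy pulls them apart. The sieve therefore sees clumps and the microscope sees their constituent pieces. Brittle gels tend to be less adhesive, so they pass.

The quickest check is to pour a separate tube of digest gently into a wide dish and photograph it at once in its own fluid, undiluted and unstained. Tilt the dish to see which pieces move together, using a brittle gel to gauge chance overlap. Measure each clump as one object, with watershed splitting off, and record the share of area in objects larger than the aperture. Then dilute, swirl and photograph it again. Compare this with material retained on the sieve, photographed before rinsing and after dispersal.

- If both contain clumps that separate into small fragments, aggregation during incubation is responsible. Add a standard dispersal step before sieving, starting with five- to tenfold dilution and 30 seconds of gentle stirring, or mix more strongly during incubation if the model allows.
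- If clumps or a mat appear only on the screen, the mesh is blinding. Passage should improve with a quarter of the load. Use a larger, prewetted sieve and move it up and down in liquid for a fixed number of strokes.
- If the retained pieces are large and stay intact, imaging has missed the coarse tail. One 2 mm piece weighs as much as a thousand 0.2 mm pieces, and pipette tips can exclude it. Image whole subsamples taken with a scoop and use volume-weighted distributions.

If retention is measured wet, also compare dry masses, because a soft deposit holds considerable liquid even when the balance closes. Keep dispersal and rinsing fluids at the digest's pH and ionic strength, since changing either can swell or dissolve protein, and confirm on undigested gel that the procedure doesn't create fines.

For routine work, sieve paired samples with and without dispersal, keeping rinsing minimal and identical. The dispersed result measures fragment breakdown, and the difference estimates retention due to cohesion, which may matter for gastric emptying. To predict passage without dispersal, treat the clumps as the effective particles and size them undiluted, checking first that those sizes track retention for your gel.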